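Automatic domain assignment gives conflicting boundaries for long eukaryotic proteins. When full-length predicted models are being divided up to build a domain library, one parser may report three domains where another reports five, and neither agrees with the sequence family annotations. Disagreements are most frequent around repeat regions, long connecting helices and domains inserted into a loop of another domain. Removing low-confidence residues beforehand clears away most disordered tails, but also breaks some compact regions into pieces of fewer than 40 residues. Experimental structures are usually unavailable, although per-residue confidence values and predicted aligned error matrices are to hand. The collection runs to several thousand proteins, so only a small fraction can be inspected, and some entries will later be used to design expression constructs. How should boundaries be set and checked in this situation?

I'd use a consensus of parsers, let predicted aligned error (PAE) settle disagreements, and trim only afterwards, since deleting residues first is creating your fragments.

1. Parse intact models with, for example, Merizo, Chainsaw and PAE clustering. Accept domains where two agree at about 80% residue overlap. Treat sequence families as supporting evidence, since they often cover partial or multiple domains.
2. Merge pieces with substantial contacts and low mutual PAE, starting around 5 Å. Favor splitting above about 15 Å, and flag intermediate cases.
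3. Allow discontinuous domains, so that an insertion and its parent get separate entries. Keep solenoid repeats together, split independently folded repeats, and label unpacked connecting helices as linkers.
4. Trim ends below a pLDDT of about 50 to 70, retaining internal loops. Attach fragments under 40 residues to the domain they pack against, excepting plausible zinc fingers or disulfide-rich modules.
5. Check compactness, consistency across homologs and Foldseek matches to CATH or ECOD. Inspect about 100 proteins, covering each difficult class and some random successes, then tune the cutoffs. Store confidence tiers and alternative boundaries.

Inspect every entry chosen for expression and predict it again in isolation, looking for exposed hydrophobic surfaces or severed helices. Try two or three endpoints per terminus, about five residues apart. If those fail, express a larger fragment and map boundaries by limited proteolysis.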